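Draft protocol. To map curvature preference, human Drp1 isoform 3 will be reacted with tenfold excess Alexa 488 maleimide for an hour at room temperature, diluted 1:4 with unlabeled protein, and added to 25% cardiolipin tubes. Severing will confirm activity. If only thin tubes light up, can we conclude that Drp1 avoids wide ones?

Comments. Activity is confirmed for the whole mixture, but the map comes from one component. Intact molecules can pass such a control while the visible ones misbehave. Here unlabeled Drp1 could do the severing and also coat wide tubes unseen, exaggerating the preference.

This labeling can essentially abolish lipid-stimulated GTPase activity, and sometimes binding. Results differ between labs, so test your probe by itself:

1. Assay 1 µM probe with 1 mM GTP at 37 °C, with and without 25% cardiolipin liposomes (100 µM lipid), beside wild type. Reject a stimulation ratio near one.
2. Incubate it with tubes for ten minutes, wash, and confirm binding.
3. If it fails, repeat with BODIPY-FL iodoacetamide, watching for aggregation, or mEGFP, which impairs Drp1 at either end.
4. Image a probe that passes. C-terminal mEGFP fusion mixed 1:1 with unlabeled protein is one working option.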